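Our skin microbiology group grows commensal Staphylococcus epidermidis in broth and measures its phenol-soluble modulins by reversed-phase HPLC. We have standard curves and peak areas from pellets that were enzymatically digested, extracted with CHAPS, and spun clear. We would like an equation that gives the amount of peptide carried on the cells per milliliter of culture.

A peak reports only the mass that survives preparation, so m = C × V × R. Here C is the accessible peptide per milliliter of culture, R is recovery, and V is culture volume × fraction carried forward × fraction injected.

Calling m/V a total assumes that lysis exposes everything while R stays near one. In S. aureus, however, digestion before CHAPS extraction gives less peptide than washing whole cells with CHAPS. Opening cells should not shrink C, so R must fall, perhaps because freed lipids or proteins adsorb the peptides. With R unknown, your areas cannot determine C.

Leave the cells whole instead. Vortex the pellet from 5 ml in 300 µl of 2% CHAPS or 6 M guanidine hydrochloride for 10 minutes, spin at about 20,000g for 5 minutes, and assay the supernatant. Report m/V as extractable surface peptide.

The effect needs checking in S. epidermidis. Process intact and digested portions of one pellet, with and without a spike before centrifugation, and estimate R = (spiked − unspiked)/amount added.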